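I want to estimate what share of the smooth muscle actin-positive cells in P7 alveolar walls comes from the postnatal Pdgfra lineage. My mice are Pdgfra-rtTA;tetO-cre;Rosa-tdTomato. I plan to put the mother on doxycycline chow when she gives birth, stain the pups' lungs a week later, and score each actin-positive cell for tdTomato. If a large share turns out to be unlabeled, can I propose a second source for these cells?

Not with that dosing. Bench experience with this strain is that maternal chow alone labels far fewer lung mesenchymal cells than injecting the pups as well. Your apparent second source could be Pdgfra lineage cells that never switched on the reporter.

Keep the mother on ordinary food through pregnancy. On the day of birth, weigh each pup and give it one intraperitoneal injection of doxycycline at 100 mg/kg. With a 10 mg/mL solution in sterile saline, a 1.4 g pup gets 14 µL. Use a 30-gauge or finer needle and watch for leakage. From that day until P7, feed the mother chow containing 625 mg doxycycline per kg of food.

Before interpreting unlabeled cells, measure the fraction of Pdgfra-expressing cells that carry tdTomato. The fraction of red cells that stain for actin won't tell you this, because sparse labeling can give the same proportion. Include undosed pups of the same genotype, which should have only rare red cells.

Inject the pups, confirm good coverage, and only then weigh the case for a second source.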